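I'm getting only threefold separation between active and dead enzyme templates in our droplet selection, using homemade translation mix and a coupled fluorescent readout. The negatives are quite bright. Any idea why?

My best bet is that your homemade mix contains an activity that feeds the coupled readout, either a contaminant from the ribosomes or factors, or an intended component such as an energy regeneration enzyme. Next come reporter reagents that fluoresce or react on their own, then product leaking between droplets.

Separate these in a plate. Compare complete detection reagents in buffer, in no-DNA mix, and in mix with dead or active template, each with and without your enzyme's substrate.

If no-DNA mix brightens over time, omit components one at a time, then repurify, reduce or replace the culprit. Signal without substrate means something is feeding the coupling step directly. If buffer alone brightens, try fresh probe and less coupling enzyme. With resorufin-based readouts, also cut the DTT, which can generate background. If only the dead template adds signal, check it for residual activity or wild-type contamination.

If bulk separation is good, suspect the droplets. Incubate positive and negative emulsions separately and together. Brighter negatives after mixing indicate leakage, which calls for less surfactant or a more charged dye. Also load about 0.1 to 0.3 templates per droplet to limit co-encapsulation.

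Try sorting earlier too, because positives may plateau while background keeps rising. Failing that, use commercial PURE or add the detection reagents after expression.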